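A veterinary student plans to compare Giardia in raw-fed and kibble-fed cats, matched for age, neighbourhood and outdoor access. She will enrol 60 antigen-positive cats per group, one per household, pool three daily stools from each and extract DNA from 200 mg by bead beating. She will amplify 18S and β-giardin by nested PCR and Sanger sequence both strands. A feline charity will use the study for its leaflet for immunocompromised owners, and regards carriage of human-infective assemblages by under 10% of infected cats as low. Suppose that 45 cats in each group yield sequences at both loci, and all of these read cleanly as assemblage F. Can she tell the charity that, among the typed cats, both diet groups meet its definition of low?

Let's start with whether 45 cats is enough. With none positive, the exact two-sided 95% interval reaches about 7.9% in each group, so we would be under 10% if every cat were classified correctly. The 15 untyped cats per group could differ, but she has limited her claim to those typed. We might also worry that 18S separates closely related assemblages poorly, but β-giardin distinguishes F from A and B, and the loci agree. Pooling three stools and bead beating deal reasonably with intermittent shedding and tough cysts.

Now, what would we see if a cat carried mostly F with a little A or B? A Sanger trace shows the dominant amplified template, and a minority below roughly 10 to 20%, as a typical figure, disappears into the baseline. Nested PCR can skew the proportions further. That cat could read cleanly as F. The second strand comes from the same product, and the second locus samples the same unbalanced DNA, so their agreement doesn't rescue us.

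This matters because the charity is asking about carriage, which includes minority infections, and cats can harbour more than one assemblage. Just five hidden carriers among 45 would put a group at 11%. We have no evidence that they are there, but her method could miss them, and immunocompromised owners would be acting on the answer.

So she cannot yet say that both groups meet the definition, and we can be confident of that. She can say that F predominated in the sequences from every typed cat. Before advising the charity, we should have her test the existing extracts with A-specific and B-specific PCR, verifying with spiked controls that it detects a small minority in excess F DNA. If those tests are also negative throughout, she can report low carriage among typed cats in both groups.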